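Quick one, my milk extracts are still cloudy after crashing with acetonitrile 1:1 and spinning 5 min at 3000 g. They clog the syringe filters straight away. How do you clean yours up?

Use more acetonitrile and spin harder, since 1:1 leaves a fair amount of milk protein in suspension. Add 3 mL of cold acetonitrile containing 1% formic or acetic acid per mL of milk, leaving out the acid if your analytes are sensitive to it. Vortex for a minute, chill at −20 °C for 20 minutes, and spin for 10 minutes at 10,000 g or more, ideally at 4 °C. If 3000 g is your limit, give it 20 minutes.

If it's still hazy, especially with an oily film or cloudiness on adding water, suspect fat. Shake the supernatant with an equal volume of acetonitrile-saturated hexane and discard the upper layer. For lipophilic analytes, which hexane can remove, freeze the fat out overnight instead. Freezing can also separate the water and acetonitrile, so check recovery with a spiked sample.

Draw off the liquid well clear of the pellet and filter through 0.2 µm PTFE. Do this after any dilution or reconstitution, since changing the solvent can bring down more material.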